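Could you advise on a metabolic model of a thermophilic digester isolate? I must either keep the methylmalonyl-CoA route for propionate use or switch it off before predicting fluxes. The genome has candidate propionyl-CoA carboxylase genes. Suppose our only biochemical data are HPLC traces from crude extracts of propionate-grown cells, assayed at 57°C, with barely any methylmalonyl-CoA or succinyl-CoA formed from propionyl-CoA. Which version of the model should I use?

Keep the route provisionally, because those traces cannot see product present as free acid. Limited evidence from one thermophile shows that a hot extract can yield labeled methylmalonate from [¹³C]bicarbonate while thioester formation is hard to measure. Whether that reflects hydrolysis or just low activity is unsettled, and your isolate may or may not behave alike.

Ask your bench colleagues to add roughly 0.1 mM methylmalonyl-CoA to assay mix without propionyl-CoA, both with and without extract. They should incubate at 57°C, quench cold after 0, 1, 5 and 10 minutes, and measure both thioesters and free CoA.

If the addition turns mostly into succinyl-CoA or succinate, those become the readout. If it persists, they should investigate activity and detection limits. If it hydrolyzes, or detection is inadequate, the first thing to try is [¹³C]bicarbonate with GC-MS. Labeled methylmalonate that accumulates only with ATP and propionyl-CoA would support the carboxylase step, but this qualitative result cannot set a flux bound. Until then, leave the reaction enabled and mark it as unconfirmed.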